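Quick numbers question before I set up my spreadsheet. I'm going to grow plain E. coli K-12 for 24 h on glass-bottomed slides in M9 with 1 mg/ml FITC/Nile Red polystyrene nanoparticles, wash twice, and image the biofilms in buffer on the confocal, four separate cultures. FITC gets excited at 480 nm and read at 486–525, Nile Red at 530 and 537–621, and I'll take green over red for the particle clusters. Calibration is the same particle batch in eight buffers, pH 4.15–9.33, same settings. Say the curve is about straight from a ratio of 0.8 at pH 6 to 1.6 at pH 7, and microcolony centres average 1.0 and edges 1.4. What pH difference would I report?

Your slope is 0.8 ratio units per pH unit, so the spreadsheet formula is pH = 6 + (ratio − 0.8)/0.8. Both readings lie within the straight part of the curve. Centres may trap more particles than edges, but both dyes are on the same particles, so the amount cancels when you divide green by red.

A ratio of 1.0 gives pH 6.25, and 1.4 gives pH 6.75. Calculate the difference within each culture and take your error estimate from those four paired values. You would report the centres as about 0.5 pH units more acidic than the edges.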